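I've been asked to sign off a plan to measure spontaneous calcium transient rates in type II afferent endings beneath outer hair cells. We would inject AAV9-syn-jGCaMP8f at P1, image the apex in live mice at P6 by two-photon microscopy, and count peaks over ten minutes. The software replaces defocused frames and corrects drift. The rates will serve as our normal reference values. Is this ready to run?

Breathing movement is what everyone will ask about, but frame replacement and drift correction already deal with that.

What the plan takes for granted is that a very small compartment will be bright enough to show most of its events. Where photons are few, modest changes are indistinguishable from background flicker, and only the largest get scored.

Our endings will have had five days to accumulate indicator. Next door, under the inner hair cells, this vector given to newborns yields about a tenth of the rate obtained with transgenic GCaMP6, probably through weak expression. I can't assume that factor for type II endings, but I suspect an error in the same direction, and our reference values would make them seem quieter than they are.

I won't sign yet. I'll ask for a pilot alongside a GCaMP6 transgenic, first confirming that the line labels these endings well. We'll match age, laser power, duration and peak criteria, and plot rate against resting brightness and noise. If dimness is hiding events, faint endings should score lowest. Unless the virus matches the transgenic rates, we'll take our baseline from the transgenic, older sensor and all.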